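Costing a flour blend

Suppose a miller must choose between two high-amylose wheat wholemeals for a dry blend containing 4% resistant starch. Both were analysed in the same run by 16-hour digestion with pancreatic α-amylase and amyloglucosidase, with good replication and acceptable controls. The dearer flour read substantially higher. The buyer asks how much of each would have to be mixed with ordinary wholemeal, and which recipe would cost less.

Measure all three ingredients with two α-amylase lots, and cost the recipes separately for each lot. The lot alone can double a wholemeal reading while kit controls and purified starch stay steady. Because flours shift unequally, the dearer flour's advantage may nearly disappear with another lot, even though the candidates were tested together.

For each recorded lot, assay identically milled flours side by side, using at least three biological replicates and including normal and high-amylose reference wholemeals. Keep other reagents unchanged and work in dry weights.

Assuming contributions add, the required fraction of high-amylose flour is x = (4 − N)/(H − N), where H and N are the high-amylose and ordinary flour percentages from the same lot. A fraction above one means the target is unreachable. The blend costs x times the high-amylose price plus (1 − x) times the ordinary price.

Call a recipe cheaper only if it wins with both lots, and assay the finished blend. Otherwise, present both costings. Evidence on lot variation is sparse, and two lots reveal neither the true value nor the worst case.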